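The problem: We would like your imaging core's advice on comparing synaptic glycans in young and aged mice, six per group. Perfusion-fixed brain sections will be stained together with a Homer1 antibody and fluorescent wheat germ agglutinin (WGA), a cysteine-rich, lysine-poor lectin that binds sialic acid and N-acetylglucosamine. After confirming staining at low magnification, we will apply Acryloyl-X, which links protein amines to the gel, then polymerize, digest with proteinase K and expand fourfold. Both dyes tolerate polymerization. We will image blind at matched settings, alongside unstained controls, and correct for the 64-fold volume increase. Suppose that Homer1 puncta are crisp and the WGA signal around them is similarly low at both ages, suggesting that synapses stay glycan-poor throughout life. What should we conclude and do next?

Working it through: Let's follow the WGA through the protocol, because a dim image only means few glycans if the label survives in the gel. This kind of expansion works well for antibodies and fluorescent proteins because they have plenty of lysines. Acryloyl-X attaches at many points, so after proteinase K cuts the protein, a useful share of the dye remains on tethered fragments.

Your lectin is lysine-poor, and if its dye was attached through amines, as is usual, some of those few sites are already occupied. Its sugar ligands offer little backup, since most have no free amine and their carrier proteins get digested. The disulfides might help WGA resist proteolysis, but even an intact lectin can wash out if nothing ties it to the gel. So much of the signal could leave during digestion and swelling, equally at both ages, although findings on how well WGA is retained differ between labs.

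Would anything you have planned catch that? Crisp Homer1 shows that the antibody label was retained, which says little about a protein with different chemistry. The low-magnification check comes before the suspected loss, and unstained sections only define background. Dye destruction during polymerization is excluded by what you've told us. Dilution is covered by the volume correction, though multiplying by 64 cannot restore molecules that have gone. Poor lectin penetration is possible, but your initial staining makes a gross failure less likely.

That leaves retention as the main suspect. I also know that synaptic membranes are rich in sialylated glycoproteins and gangliosides, so glycan-poor synapses would be surprising. I think label loss is more likely, although we haven't demonstrated it, and a signal near the floor could hide a substantial age difference.

I would conclude nothing yet about glycan abundance or ageing. On spare sections, compare the current protocol with one adding a fluorescent anti-WGA antibody before Acryloyl-X, giving the label a lysine-rich carrier. Measure integrated fluorescence in the same regions before digestion and after expansion, with Homer1 as the reference. Repeat the age comparison only once the glycan label demonstrably stays in the gel.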